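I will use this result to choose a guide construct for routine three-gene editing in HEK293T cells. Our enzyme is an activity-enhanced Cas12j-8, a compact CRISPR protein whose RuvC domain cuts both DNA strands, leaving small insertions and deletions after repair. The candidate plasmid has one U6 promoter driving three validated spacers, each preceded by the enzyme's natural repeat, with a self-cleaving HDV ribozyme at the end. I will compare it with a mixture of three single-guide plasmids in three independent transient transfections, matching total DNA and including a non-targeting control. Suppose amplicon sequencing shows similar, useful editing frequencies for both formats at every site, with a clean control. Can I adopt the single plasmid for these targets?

The three guides begin as one U6 transcript, which must be cut into separate units before they can work. The HDV ribozyme only defines the far end, so internal processing depends on the enzyme. Cas12j proteins process their own repeats using the RuvC active site, and an engineered variant could conceivably do this less efficiently. However, a serious processing defect, early termination or misfolding would lower editing at one or more sites relative to the single guides. Similar, useful editing at all three shows that enough functional guide is being made.

Once released, the guides compete for enzyme, unloaded RNA decays, and the plasmids are diluted as cells divide. Matching total DNA also does not match guide copy number, since each array carries all three spacers. These differences would complicate a claim about efficiency per guide molecule. They do not affect a practical choice between formats at the same DNA dose, because the accumulated edits already reflect them.

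Meanwhile, each target is cut and repaired repeatedly until a mutation prevents recognition or the enzyme disappears. Simultaneous breaks can produce translocations, and some repairs leave large deletions that short amplicons miss. That possibility accompanies three-gene cutting in either format, and the same enzyme and spacers give no particular reason to expect the array to be substantially worse.

Plasmid uptake also varies between cells, so bulk frequencies do not reveal how many cells carry all three edits. Yet every cell receiving the array receives all three spacers together, whereas a mixture can be delivered unevenly. With comparable editing at each site, the array is unlikely to give less overlap. The clean non-targeting control argues against background variants or sequencing errors, and three independent transfections make a lucky preparation of cells an unlikely explanation.

On the stated results, the single plasmid can be adopted for these three targets in HEK293T cells. Confidence is high, because the comparison directly tests the intended use.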